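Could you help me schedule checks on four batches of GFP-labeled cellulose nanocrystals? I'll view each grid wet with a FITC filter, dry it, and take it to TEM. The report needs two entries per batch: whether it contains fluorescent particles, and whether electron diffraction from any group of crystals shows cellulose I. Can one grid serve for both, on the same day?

Yes, provided that nothing you need is lost with the water between the observations. Drying displaces unanchored particles and draws them into clumps, and yours will probably be affected. If you had to trace a particular glowing spot to a particular crystal, that would defeat you, and you would deposit them in about 1% gelatin to keep them still.

Both of your entries, though, describe the batch. Fluorescence is recorded before drying, and a crystal has the same lattice wherever it ends up. A clump will serve perfectly well for diffraction.

Use one plain grid per batch. Check fluorescence in the morning, let the grids dry fully, and collect low-dose diffraction patterns in the afternoon.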